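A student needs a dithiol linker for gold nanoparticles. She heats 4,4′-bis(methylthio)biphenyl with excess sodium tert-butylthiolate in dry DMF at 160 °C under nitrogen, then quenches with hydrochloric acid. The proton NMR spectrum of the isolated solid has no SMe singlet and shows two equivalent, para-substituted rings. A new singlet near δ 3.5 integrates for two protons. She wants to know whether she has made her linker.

Question 1. When can these conditions give something other than a thiol or its disulfide?

A biaryl with methylthio groups at positions 2 and 2′ can expel one sulfur and close to a dibenzothiophene. The scope is poorly known, so such substrates call for a sulfur count by accurate mass before any assignment. A strongly deshielded bay proton is an early warning.

Question 2. Does that concern apply to her compound?

It does not. Her sulfurs are at positions 4 and 4′, on opposite ends of the molecule, where neither can bridge the rings. The reagent and temperature alone give no reason to expect ring closure, so ordinary demethylation is the right reading.

Question 3. What should she conclude and do next?

She should assign biphenyl-4,4′-dithiol. Both methyl groups are gone, the halves remain equivalent, and the new singlet fits two aromatic SH groups. Routine characterization is enough: that signal should exchange with D₂O, and the molecular mass should be 28.031 below that of the starting material. She can store the solid under nitrogen and proceed with the nanoparticles.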